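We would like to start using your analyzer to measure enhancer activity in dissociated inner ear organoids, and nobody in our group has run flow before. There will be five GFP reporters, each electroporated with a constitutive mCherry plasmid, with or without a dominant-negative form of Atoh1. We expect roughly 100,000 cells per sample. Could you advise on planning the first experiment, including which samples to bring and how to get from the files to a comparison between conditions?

Start with a small pilot using your strongest reporter and the full set of controls, because recovering enough live, electroporated cells will be the main challenge. From 100,000 cells, 50% recovery and 10% electroporation leave only 5,000 to analyze.

1. Confirm the configuration when booking. You need 488 nm excitation for GFP, ideally 561 nm for mCherry, and 405 nm for DAPI. Allow two hours, with help for setup.

2. Bring setup controls made from organoid cells: untransfected, GFP only (constitutive), mCherry only, and DAPI only with some heat-killed cells.

3. Bring experimental controls. Run enhancerless GFP plus mCherry and, if possible, a known Atoh1-responsive reporter, each with and without the dominant negative. Match total DNA with empty expression vector. If your dominant negative is a repressor fusion, such as Engrailed, also run the repressor domain alone and include an active enhancer from a cell type unaffected by Atoh1. Such fusions may raise even unrelated reporters, which enhancerless GFP is too quiet to show, so call an increase specific only if it clearly exceeds that enhancer's fold change.

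4. Dissociate gently, then resuspend in about 200 to 300 µL of calcium-free PBS with 1% BSA and 1 mM EDTA. Filter through 40 µm mesh, keep on ice, and add DAPI at 0.1 to 1 µg/mL. Coating tubes with BSA reduces losses.

5. Keep the brightest cells on scale, hold settings constant, and record nearly the whole sample. Aim for at least 2,000 live mCherry-positive cells, pooling organoids if needed.

6. Open the FCS files in FlowJo or the free Floreada.io. Compensate with that day's single-color controls, then gate cells, singlets, DAPI-negative cells and mCherry-positive cells. Set the GFP threshold so about 0.1% of the enhancerless control is positive.

7. Export the percentage of mCherry-positive cells expressing GFP, their median GFP, and median mCherry as a delivery check.

For the full experiment, run all five reporters in both conditions across at least three independent differentiations, keeping each pair on the same day. Plot the fold change per batch and use paired t-tests on log values, correcting for five comparisons. Batches are your replicates.

Blocking Atoh1 can reduce hair cell numbers, so stain spare organoids for Myo7a to help distinguish fewer hair cells from weaker enhancer activity. If too few cells survive dissociation, quantify the reporters by imaging instead.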